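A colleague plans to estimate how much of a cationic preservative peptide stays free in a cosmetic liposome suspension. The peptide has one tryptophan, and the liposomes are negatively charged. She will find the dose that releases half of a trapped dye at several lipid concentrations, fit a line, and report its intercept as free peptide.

Her intercept rests entirely on leakage. For L18W-PGLa on anionic vesicles, leakage gives partition coefficients up to roughly eightfold above tryptophan spectra, and either could be off. She should test her system at two or three compositions, comparing both estimates with free peptide in an ultrafiltrate, under identical conditions and with a lipid-free recovery control. For the spectral estimate, she should fit free and bound emission bands and scale the free amplitude against a buffer standard. If the filtrate agrees, she can use spectra throughout her formulation range. If it disagrees, she should report the filtration values.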